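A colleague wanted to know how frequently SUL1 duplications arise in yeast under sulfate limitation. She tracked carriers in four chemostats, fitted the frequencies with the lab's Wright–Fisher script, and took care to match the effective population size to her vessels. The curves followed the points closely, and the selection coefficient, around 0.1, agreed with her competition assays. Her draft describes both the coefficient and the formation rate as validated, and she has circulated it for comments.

The selection coefficient can stand, but the rate is probably three to five times too high, with the true value outside its credible interval. Wright–Fisher leaves out start-up, overlapping generations and nutrient-dependent growth. A fit can compensate for the resulting mistimed sweep by raising the rate while keeping s correct, so neither of her checks could reveal the error.

She should refit each population with a stochastic chemostat simulator that begins at inoculation and includes sulfate consumption, division, washout, duplication and competing beneficial mutations. To keep her existing script, she should instead feed it chemostat simulations with known parameters near hers, calculate fitted rate divided by true rate, and check interval coverage. She can then divide her experimental rate by that ratio. Testing the script on Wright–Fisher simulations would conceal the bias.

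If neither route is feasible, she can quarter the estimate and divide its lower and upper limits by five and three, respectively. This shortcut has limited support and must be labeled approximate. In every case, the draft should stop calling the rate validated.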